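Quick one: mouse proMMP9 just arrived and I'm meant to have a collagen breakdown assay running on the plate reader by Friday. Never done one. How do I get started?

Use DQ gelatin (denatured collagen), since MMP9 cleaves intact collagens poorly. Order it today, with APMA and GM6001.

1. Make 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35.
2. Activate enzyme at about 100 µg/mL with 1 mM APMA (toxic, mercury waste) for two hours at 37 °C, checking the datasheet.
3. Try 0.3 to 10 nM enzyme with 10 µg/mL gelatin, using 100 µL in black plates. Include no-enzyme and 10 µM GM6001 controls.
4. Read at 485/525 nm every minute for an hour at 37 °C, and pick a concentration giving a straight, blank-subtracted slope.

Don't count on human DQ collagen IV for Friday: at 1 nM, active mouse MMP9 may read blank where human MMP9 works. If it must be collagen, try 10 to 100 nM enzyme on it overnight, sealed, though more may not help. Keep gelatin as your positive control.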